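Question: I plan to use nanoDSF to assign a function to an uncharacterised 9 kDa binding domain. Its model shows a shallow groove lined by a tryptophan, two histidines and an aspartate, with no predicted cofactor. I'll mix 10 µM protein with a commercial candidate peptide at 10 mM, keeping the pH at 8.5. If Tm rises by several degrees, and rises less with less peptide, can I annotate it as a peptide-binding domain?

Best answer: At a thousandfold excess, a minor ingredient of your additive can be as plentiful as the protein. Heat stability responds to anything that binds the folded state, and an impurity follows the same dilution series as the compound it came with.

In your case, 0.1 mol% of metal in the peptide is one full equivalent, and that groove offers groups that could coordinate it. The domain might also bring its own metal from purification. Your result could therefore mean peptide binding, metal binding or a complex needing both, and the annotation could be wrong.

Proteins with no recognised metal site can still take up ions such as zinc, which may raise their Tm. Before annotating, treat protein, peptide and buffer separately with buffer-equilibrated Chelex, about 50 mg/mL for an hour. Take out the resin and recheck pH and concentrations. Run treated and untreated samples, with and without peptide, in triplicate. A shift that persists after treatment supports metal-independent binding. If it disappears, metal was probably involved, so add back one equivalent of zinc, with and without peptide, to see what the rise requires.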